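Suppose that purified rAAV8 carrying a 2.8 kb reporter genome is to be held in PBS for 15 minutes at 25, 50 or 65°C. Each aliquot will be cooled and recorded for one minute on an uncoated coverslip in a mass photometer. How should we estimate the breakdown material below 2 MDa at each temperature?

The instrument detects particles as they meet a surface, and our treatment may change how well they hold on. Where fleeting contacts produce spurious signals, the sample brings its own background, which shifts with its stickiness.

Unheated rAAV8 repeatedly binds and leaves glass, and this probably explains why it gives broad low-mass counts without containing fragments. Heated above roughly 60°C, it sticks and that background falls. Our hottest aliquot could therefore appear the least damaged.

These counts cannot simply be called fragments. A buffer blank lacks the capsids that generate them, and subtracting the unheated aliquot removes too much. Instead, retain negative masses and calculate U = unbinding/(binding + unbinding) in mirrored capsid windows. Suspect an artifact if counts within 2 MDa on both sides of zero track U. Heat can release real DNA too, so test any peak near 0.9 MDa with nuclease. Report fragments only if sedimentation velocity at 230 and 260 nm confirms material slower than capsids.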